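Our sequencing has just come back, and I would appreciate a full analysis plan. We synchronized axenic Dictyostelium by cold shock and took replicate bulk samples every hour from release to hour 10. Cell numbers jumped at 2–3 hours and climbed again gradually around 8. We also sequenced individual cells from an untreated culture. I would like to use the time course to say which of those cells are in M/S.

A quick signature built around the first jump would tend to call growing G2 cells M/S. Growth genes are peaking by hour 3, whereas normal M/S transcripts are poorly represented in the first cycle and crest ahead of the second division. Your choice of windows therefore matters most.

1. Provisionally label 5–7 hours as M/S and hour 3 as the G2 reference. Exclude hours 0–2 from this comparison.

2. For each well-detected gene, divide its normalized expression at each hour by its sum over all hours, and multiply by 100. Retain it if its maximum is more than 1.5 median absolute deviations above its median. Bin the retained genes by peak hour.

3. Cluster the untreated cells without using the time course, and take markers with an AUC above about 0.8. Seek a cytokinesis cluster and a cluster rich in translation and oxidative phosphorylation.

4. Run a hypergeometric test for every pairing of marker set and hourly bin, with genes measured in both datasets as background. Finalize the windows from these overlaps. Annotation alone would mislead you, since hour 1 also looks mitotic.

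5. Select genes that peak within the final M/S window and are significantly above the reference. Score each cell, for example by their mean standardized expression.

6. Confirm that the signature climbs before the second division, declines afterward, and is not mainly ribosomal. Validate with a PCNA reporter if possible, because matching the clusters from step 3 is circular.

Roughly 30% of cells may score high, although S phase takes only about 40 minutes of an 8-hour cycle, probably because late-G2 cells are included. Glucose-deprived cells can also score high while apparently stalled.

The evidence for these hours is thin, cold-induced distortion is an untested explanation, and the contrast has not been benchmarked as a classifier. Work out the windows afresh whenever you change strain, medium or synchronization method.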